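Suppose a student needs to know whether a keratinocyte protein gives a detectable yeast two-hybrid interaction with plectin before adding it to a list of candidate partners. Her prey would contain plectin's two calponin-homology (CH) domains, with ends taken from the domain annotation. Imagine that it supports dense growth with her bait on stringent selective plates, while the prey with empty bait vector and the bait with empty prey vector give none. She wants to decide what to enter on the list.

Question 1. When can a prey made of complete domains mislead?

It can mislead when it retains something that suppresses its signal, so that faint or absent growth is taken for lack of binding. With paralemmin-1 bait, βII-spectrin without CH1 is weak, whereas also deleting the first helix of CH2 makes it strong. That is why a CH-domain mapping panel should pair a prey starting after that helix with one that keeps CH2 whole.

Question 2. Does this student need that extra prey?

She does not. Her complete domains already give strong growth, and the blank controls show that it requires both partners. She only needs to detect the interaction. Whatever causes the suppression in spectrin, no such effect is hiding her result, and extra growth would give the same answer.

Question 3. What should she do with the result?

She should record the construct boundaries, the selection conditions and both controls, keep the prey as designed, and list the protein as a two-hybrid-positive candidate partner of plectin's CH region.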